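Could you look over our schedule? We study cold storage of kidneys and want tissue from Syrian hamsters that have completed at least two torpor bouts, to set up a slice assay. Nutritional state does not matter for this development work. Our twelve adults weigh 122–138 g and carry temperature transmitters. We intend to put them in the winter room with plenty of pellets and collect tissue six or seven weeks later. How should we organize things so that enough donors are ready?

Cold, short days and abundant pellets are the customary recipe, but it takes about three months, so you would probably have few donors. These hamsters hibernate facultatively, and food shortage is a strong trigger. Supplying that cue after acclimation saves roughly two months.

1. Obtain approval that specifically covers food restriction in the cold, because an animal that cannot rewarm may die. Set weight-loss and bout-length limits for rewarming and refeeding with your veterinarian.
2. From day 0 through day 20, keep each hamster alone at 5 °C with eight hours of light and normal meals. Water must always be available. Do not trim this stage, as brown fat probably needs the time to develop. With just a week of cold, expect only about half to keep cycling. Allow longer if heat production or day-length sensing might be impaired.
3. Bring weights to 115–135 g by day 21, using about 8–10 g of food daily, adjusted individually. Watch your heaviest animals, since those over 140 g often hibernate poorly.
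4. Take out stored pellets without destroying the nests. Feed 10 g on day 21, 5 g on day 22 and 3 g each day from then on.
5. Record core temperature at intervals of 90 minutes or less. Observe each torpid animal's breathing for about five minutes daily, and get veterinary help at once if none is detectable.
6. Look for first bouts near day 31 in either sex. Track entry separately from continued cycling, and qualify a donor only after two deep bouts have ended in unaided rewarming.

The schedule rests on one laboratory's work and does not clearly specify the food. Three grams is about 11 kcal as chow but 17 kcal as sunflower kernels, so try one food in a few animals first and assess weight loss, onset and arousals. Reconsider this approach if later assays are sensitive to underfeeding.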